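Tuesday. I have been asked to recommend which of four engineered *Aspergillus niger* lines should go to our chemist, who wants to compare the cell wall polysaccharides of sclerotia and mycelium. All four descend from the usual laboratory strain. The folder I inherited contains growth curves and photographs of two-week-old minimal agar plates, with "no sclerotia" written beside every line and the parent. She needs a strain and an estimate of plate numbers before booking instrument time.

My first thought was to tell her that none is suitable. But the parent is blank too, as I should expect on ordinary medium, so these photographs say little about what any line can produce.

I need inducing plates: malt extract agar with Triton X-100 at 1% by volume. It would be convenient to add detergent to our minimal agar, but induction fails there and on complete medium.

I will spread about 25 conidia per plate, incubate at 30°C, and count sclerotia per well-separated colony on day 6, looking closely at the margins. A second look on day 14 will catch slow lines. I will note colony size in case a line tolerates detergent badly, and include plain plates for comparison.

I have no reliable yield figure to borrow, so I will do three independent runs with the parent on each batch. Then I can choose a consistent producer and divide the number of sclerotia she needs by its yield per plate, allowing spares. Her mycelium should come from Triton plates too, and I will label the sclerotia as Triton-induced.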